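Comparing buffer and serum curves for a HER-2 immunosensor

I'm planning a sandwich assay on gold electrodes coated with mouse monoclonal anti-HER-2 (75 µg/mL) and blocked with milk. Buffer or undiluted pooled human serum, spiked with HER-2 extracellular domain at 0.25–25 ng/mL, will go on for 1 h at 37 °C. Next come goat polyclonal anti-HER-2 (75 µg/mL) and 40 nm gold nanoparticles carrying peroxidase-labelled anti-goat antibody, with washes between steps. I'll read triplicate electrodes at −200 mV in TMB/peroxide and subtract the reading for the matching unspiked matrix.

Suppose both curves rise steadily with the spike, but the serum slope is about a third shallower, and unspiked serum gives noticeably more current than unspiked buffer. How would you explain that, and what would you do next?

Let's follow a spiked HER-2 molecule through its hour on the electrode. In buffer, it diffuses freely to a capture antibody. In serum, it moves through a more viscous liquid, while abundant proteins settle on the surface and obstruct some binding sites. It should remain intact at 37 °C, but it is less likely to be caught before the wash. We can readily lose a third of the slope that way, and subtracting a blank cannot restore it.

Our molecule also has company, because normal serum already contains shed HER-2 extracellular domain, roughly 5–15 ng/mL. That is substantial beside our spikes, so we should expect extra current from unspiked serum. It also starts us further up the binding curve, which may flatten the response. Nonspecific retention of the detector or nanoparticles, including bridging by human anti-animal antibodies, could add to the baseline.

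Could HER-1 be passing for HER-2? It circulates at broadly comparable levels, but it would need to be held by the monoclonal, survive washing and then bind the polyclonal. Without a large excess, it would need substantial cross-reactivity at both steps to matter. That is unlikely with a HER-2-specific monoclonal, and native HER-2 already explains the observation.

We can therefore read this as a working assay with ordinary serum suppression, on top of a baseline probably due in good part to endogenous HER-2. Next, we should calibrate in serum, ideally HER-2-depleted, since the buffer slope would underestimate added HER-2 by about a third. We can measure the pool with an independent ELISA and compare depleted serum or an irrelevant capture antibody to separate native signal from background. Standard addition will also estimate the native level once that background is removed. Finally, we should check recovery and whether modest dilution brings the slopes together.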